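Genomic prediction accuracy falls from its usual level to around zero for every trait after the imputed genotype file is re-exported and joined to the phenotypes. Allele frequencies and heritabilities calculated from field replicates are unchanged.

The genotypes are almost certainly attached to the wrong individuals. Shuffling samples leaves allele frequencies and replicate-based heritabilities intact, because neither depends on the join, but destroys prediction for every trait.

The likely causes, in order, are these:

- The export changed the sample order, and the join or model matches by position. Text sorting (1, 10, 100, 2) is a common trigger, and R's merge() also reorders rows. Index genotypes by phenotype ID, and check that both axes of the relationship matrix follow the model's factor levels.
- The labels themselves are wrong, because an old sample list was pasted onto reordered data, or a header shifted everything by one row. The IDs will appear to match perfectly. Export again with IDs embedded, using VCF or PLINK format.
- The IDs were altered through lost leading zeros, truncation or added prefixes, leaving records unmatched or duplicated. Read them as text, and count unique matches before and after joining.

The quickest test is to correlate every sample in the new file with every sample in the old one, using a few thousand shared markers with the same allele coding. Each should match its own name at nearly 1. If the best match has another name, you have both the diagnosis and the key for relabelling. If all match correctly, the fault is downstream, so trace five individuals from the field records into the actual model inputs. Without the old export, use the calls from before imputation, or check known relatives.

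If the samples prove correct throughout, check the markers. Changed marker order or swapped counted alleles can ruin predictions when you apply saved marker effects or combine old and new files. Match on marker ID and allele, or refit entirely on the new export, which removes that problem.

Failing that, rerun the last working files with the same script and folds, replacing one input at a time. Once it is fixed, make the script stop on any ID mismatch, and regenerate any rankings produced since the export.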